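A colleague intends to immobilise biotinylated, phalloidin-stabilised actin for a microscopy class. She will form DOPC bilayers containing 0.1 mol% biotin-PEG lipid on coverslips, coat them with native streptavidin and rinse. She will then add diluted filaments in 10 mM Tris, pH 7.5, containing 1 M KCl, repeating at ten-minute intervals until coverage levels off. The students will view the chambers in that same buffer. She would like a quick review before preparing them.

Loading in strong salt is a common way to discourage nonspecific sticking, and its weakness is that it does not suit every linker protein. With avidin on a supported bilayer at pH 7.5, ten minutes in 1 M KCl leaves hardly any biotinylated actin attached, whereas 50 mM produces a crowded surface.

Her chambers use native streptavidin, however, and on these bilayers its preference runs the other way. It takes up few filaments at low salt and, given enough actin, fills in about ten minutes at 1 M KCl. Lowering the salt would cost her coverage. Her chosen buffer is the right one for her protein.

The handling is sensible too. Several dilute additions avoid the tangles that a concentrated dose can deposit, and she can expect a plateau after two to five of them. She should deliver the filaments with a cut pipette tip and finish with five to ten chamber volumes of loading buffer. My recommendation is to prepare the class chambers as proposed.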